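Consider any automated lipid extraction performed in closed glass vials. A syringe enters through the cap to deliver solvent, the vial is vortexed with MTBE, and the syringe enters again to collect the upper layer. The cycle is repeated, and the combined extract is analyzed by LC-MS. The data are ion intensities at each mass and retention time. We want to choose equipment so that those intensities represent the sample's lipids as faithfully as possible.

An extract contains whatever the solvent can dissolve from every surface it touches. Under an intact PTFE/silicone septum, it touches glass and PTFE. Repeated punctures fracture that PTFE, and vortexing carries MTBE into the cracks, so silicone joins the list.

Silicone releases polysiloxanes whose chain lengths differ by one repeating unit, giving peaks 74.019 Da apart. These can compete with lipids for charge and for fragmentation scans.

Contamination thus requires punctures, solvent contact and an extractable backing. The procedure needs the first two, so we eliminate the third by using a disc of PTFE alone. The peaks should fall by a factor of roughly a hundred or more, though that size has narrow support and may depend on supplier, solvent and puncture count.

Two consequences follow. A blunt needle can core the disc, so we use a conical side-port needle. The hole also cannot reseal, so we add labeled standards first, cool waiting vials to about 4°C and work promptly.

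The same reasoning dictates the check. Only blanks that experience every puncture and vortex can reveal the contamination, so we compare closures using those.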